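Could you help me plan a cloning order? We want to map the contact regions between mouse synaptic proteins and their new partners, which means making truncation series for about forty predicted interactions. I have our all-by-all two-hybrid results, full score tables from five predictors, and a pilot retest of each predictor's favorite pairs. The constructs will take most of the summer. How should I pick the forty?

The usual approach is to trust the predictor with the best overall precision and pilot confirmation rate, but both figures can be carried by proteins binding themselves. Homodimers are much more frequent per pair tested, and they reproduce well, so you could choose a model that offers hardly any new partners to map.

Before ordering, do the following.

1. Tally the entries pairing a protein with itself in each shortlist and among its pilot positives.
2. Exclude those entries and all training pairs from every score table, and take homodimers out of the held-out answers. Rank again and compare precision at the same list length. This should decide your predictor. Keep homodimer performance as a separate result.
3. Check that the leader beats ranking by the product of training degrees, or you may just be cloning hubs.
4. Recalculate pilot confirmation for pairs of different proteins, with confidence intervals. If there were only a handful, test the reranked list alongside positive and random reference pairs.

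Then draw your forty from the confirmed pairs of different proteins.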